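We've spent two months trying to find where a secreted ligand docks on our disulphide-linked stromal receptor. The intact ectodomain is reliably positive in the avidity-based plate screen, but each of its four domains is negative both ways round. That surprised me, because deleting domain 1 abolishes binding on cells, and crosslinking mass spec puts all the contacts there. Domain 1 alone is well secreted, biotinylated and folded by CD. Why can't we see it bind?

Domain 1 probably carries the site, and the screen may be missing it. An isolated domain of a homodimer can fail on plates both ways round yet bind with near-intact affinity by SPR, perhaps because there are no washes or because fragments pair on the chip.

Before cloning anything, capture all four domains and the ectodomain on streptavidin chips, at molar equivalents of about 150 RU of tag-only reference. Inject freshly gel-filtered ligand, ideally monomeric, at 0.1 to 10 times the ectodomain's KD. Specific, saturable binding with a similar KD locates the main site, though dimerisation could still matter. Retest negatives at higher density with a matched reference.

If domain 1 stays negative, the ligand may bind across two copies, a pairing the screen's multimerisation wouldn't necessarily recreate. Run the ectodomain and domain 1 on reducing and non-reducing gels, using versions without the multimerisation tag. A dimeric ectodomain and monomeric domain 1 would support this. Then work through these possibilities in order:

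- If pairing is required, fusing domain 1 to an Fc with its hinge, or a parallel leucine zipper, may restore binding. Try linkers of about 5 and 15 residues. Also mutate the interchain cysteine in the full ectodomain to serine, which should weaken binding unless noncovalent contacts preserve the dimer.
- Domain 1 may need domain 2 to support its binding surface, which CD wouldn't reveal. Test domains 1–2 and 1–3, noting whether binding returns with or without dimerisation.
- The tag may crowd the site, although failure both ways round makes simple plate occlusion less likely. A rigid spacer should relieve that.

I'd make these in one transfection round. If none binds, map within the intact ectodomain by mutating exposed domain 1 residues near your crosslinks, checking that each mutant is still secreted as a dimer.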